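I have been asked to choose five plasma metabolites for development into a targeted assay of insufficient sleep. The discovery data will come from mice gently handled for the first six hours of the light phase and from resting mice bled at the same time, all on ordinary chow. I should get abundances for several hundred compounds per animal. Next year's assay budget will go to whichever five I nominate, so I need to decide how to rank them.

If I rank by fold change alone, I could spend that budget on an assay for hunger or a recent meal. Mice treated this way can wind up some 5% lighter than is normal for the hour, with hardly any extra eating. That comes from one lab's young male C57BL/6J mice, housed singly at 23 °C. Results elsewhere differ, and intake can more than double, so I need to see what ours do.

I'll start with a pilot in both groups, measuring six-hour consumption, corrected for crumbs, and then body weight. I'll do that four days ahead, one day ahead and on the day itself, comparing each mouse with its baseline average and with controls. If neither measure moves, free chow stays.

If they eat more, I'll cap them at the controls' intake or take food from everyone for the six hours, leaving water. Then I'll look at weight again, since identical meals don't rule out a deficit.

If they get lighter, matching meals won't be enough. They are probably spending energy they don't replace, though much of the drop could be water and gut contents. My first move will be to keep the fed sleepers and add sleepers fasted over the same window, shifting the start of the fast until the losses match. I'll record their sleep, because hunger may keep them up. I could instead offer extra deprived mice palatable food, give their sleeping controls the same diet, and see whether weight holds. Neither design is established as separating sleep from energy balance.

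All blood must be drawn at hour six, before catch-up feeding. Compounds that fasting also shifts may be metabolic markers, so they move down my list. Those it doesn't reproduce, or that still change when weight holds, are better bets, although handling stress could drive them too. I'll pick my five from that set.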